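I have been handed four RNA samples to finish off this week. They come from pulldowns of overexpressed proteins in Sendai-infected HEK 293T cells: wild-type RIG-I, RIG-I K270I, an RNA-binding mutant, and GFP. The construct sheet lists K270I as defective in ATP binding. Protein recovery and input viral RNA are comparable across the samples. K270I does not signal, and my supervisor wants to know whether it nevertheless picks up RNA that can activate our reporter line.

Is there any reason to expect this variant to lose its viral cargo? That happens with RIG-I that binds ATP but cannot hydrolyze it, such as E373Q. It apparently gets stuck on abundant host duplexes in place of viral RNA, and its eluate barely stimulates reporters.

My variant is K270I, though, whose defect is in binding ATP. It does not enter that trapped, ATP-bound state, and it can still recognize triphosphate ends. Its failure to signal will not affect the readout, because the protein has been extracted away and the reporter cells supply their own RIG-I. I therefore expect its RNA to be about as stimulatory as the wild-type sample, and the ordinary comparison will do.

I will transfect 250 ng of each RIG-I preparation per well of a 24-well plate, in replicate, and use the GFP and RNA-binding mutant eluates to set background. Then I will compare the background-subtracted signals directly. If K270I is well above the controls, I will report that it captures stimulatory RNA despite being unable to signal.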